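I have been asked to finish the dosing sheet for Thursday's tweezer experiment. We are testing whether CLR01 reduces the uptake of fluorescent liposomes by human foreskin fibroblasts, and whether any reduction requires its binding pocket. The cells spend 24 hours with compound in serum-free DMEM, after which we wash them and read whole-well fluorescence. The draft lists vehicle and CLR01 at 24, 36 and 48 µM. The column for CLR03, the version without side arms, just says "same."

What catches my eye is a full day without serum with every CLR03 dose above 16.7 µM. That is where this control can start to depress MTT viability in fibroblasts, although CLR01 should be fine up to 50 µM. I cannot assume that the inactive compound is the safer one.

If I accept "same," lost cells will look like blocked uptake. The CLR01-to-CLR03 ratio will be near r/v, where r is the fraction of vehicle fluorescence left by CLR01 and v is the fraction of cells left by CLR03. With hypothetical values of 0.6 and 0.75, I would report 20% inhibition when the truth was 40%.

I therefore need a pilot first. I will try both compounds at 6, 15, 20, 24, 36 and 48 µM, copying Thursday's seeding density, medium and timing. I want nuclear counts next to MTT so that I can distinguish slower metabolism from missing cells. I am fixing the pass mark now at 90% of vehicle, applied to each compound separately. If the pilot cannot be done, CLR03 stays at or below 16.7 µM.

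The main sheet needs new paired rows, provisionally at 6 and 15 µM. Those will answer the pocket question. The three original CLR01 doses can remain, compared with vehicle and accompanied by viability wells. The lower CLR03 rows do not control for them, so if uptake falls only at 24 µM or more, I must record pocket dependence as untested.

On the day, I will confirm that CLR03 leaves both counts and fluorescence at vehicle levels. A drop in both means repeating with less. Fluorescence per nucleus would not reassure me, since stressed cells may take up liposomes differently. Nor will I add serum, given that 20% fetal calf serum eliminates CLR01's antiviral activity.

The evidence for this cutoff is sparse, and 24 µM may turn out fine. If the whole range passes, "same" can stand. A change of lot, cells, medium or exposure will need another pilot.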